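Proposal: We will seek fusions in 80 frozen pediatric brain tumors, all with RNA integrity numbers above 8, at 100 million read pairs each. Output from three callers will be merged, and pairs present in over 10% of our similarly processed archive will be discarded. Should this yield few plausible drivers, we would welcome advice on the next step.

Review: Degraded RNA is the usual suspect, but your integrity requirement makes it unlikely. I would look at the merge, which lets a single voice establish that something occurred. Under such a rule, every contributor's false alarms accumulate, and rare events can appear commonplace. One indiscriminate caller could thus push a true driver above 10% in your archive. You would discard it even where all three callers agree, and describe that tumor as fusion-negative.

Your next step, and preferably your first, should be to record which callers support each pair and apply agreement ahead of frequency. Start with two of three in both the archive and the new tumors. Calculate recurrence from patients meeting that rule, and check that 10% comfortably exceeds your commonest driver's prevalence, raising the cutoff if it doesn't. Inspect per-caller frequencies as well, since two noisy programs can share an error. Please validate the rebuilt table on confirmed cases, omitting each from the counts in turn.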